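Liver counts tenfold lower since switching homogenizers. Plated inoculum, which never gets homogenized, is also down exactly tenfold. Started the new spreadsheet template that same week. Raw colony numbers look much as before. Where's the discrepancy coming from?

The new spreadsheet is almost certainly the source. The inoculum never meets the homogenizer, your raw colony numbers are unchanged, and an exact factor of ten points to arithmetic.

Check these in order:

1. The plated volume may be missing or wrong. CFU per mL is colonies multiplied by the reciprocal of the dilution, divided by the volume plated in mL. Omitting the division by 0.1 for a 100 µL spread gives exactly your drop, as does assuming 100 µL when you spot 10 µL.
2. The dilution exponent may be off by one. The template might call the first tenfold tube neat, or its formula might point to the neighboring dilution column.
3. The units may have changed. Look for CFU per 100 µL or per dose where you previously reported CFU per mL. A liver weight or homogenate volume error alone would not explain the inoculum, so concentrate on cells that both calculations share.

The quickest test is to enter the raw counts from an old experiment into the new template and compare the result with the original. Also check one by hand: 50 colonies from 100 µL of a 1 in 10,000 dilution should give 5 million CFU per mL. If the sheet returns 500,000, step through that formula to find the missing factor.

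If both templates agree, compare the dilutions entered with those on the plate labels and in your notebook. Similar colony numbers only mean similar loads if they came from the same dilution and volume, so confirm that neither changed at the bench that week.

Once you have fixed it, recalculate everything entered since the switch from the raw counts, including detection limits. You shouldn't need to repeat experiments or change the homogenizer, but check whether anyone used the sheet to adjust an inoculum, because those animals could have received ten times the intended dose. Lock the formula cells and keep the worked example as a permanent check row.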